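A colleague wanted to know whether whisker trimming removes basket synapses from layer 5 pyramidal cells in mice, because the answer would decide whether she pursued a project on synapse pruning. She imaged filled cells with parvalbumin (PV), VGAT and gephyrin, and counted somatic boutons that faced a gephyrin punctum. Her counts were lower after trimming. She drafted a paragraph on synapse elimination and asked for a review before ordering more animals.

These counts cannot yet establish elimination. Around 20–35% of genuine inhibitory synapses on pyramidal somata have no detectable gephyrin, and her rule preferentially keeps large boutons. If trimming merely reduced gephyrin content, her count would fall with every synapse still in place. Accepting all touching boutons would instead include terminals belonging to neighbouring cells. She should repeat the analysis as follows.

1. Label spare sections for the fill, PV, VGAT and GABA-A receptor α1, with gephyrin in a fifth channel or companion series.
2. Hide gephyrin, reconstruct each soma and mark every touching bouton containing PV and VGAT. Try several size cutoffs, since strict ones preferentially discard gephyrin-negative boutons.
3. Accept contacts with α1 between the bouton and that soma. This confocal rule needs validation, so set distance limits against shifted-channel controls. In 70 nm array tomography sections, require GAD, VGAT and synapsin together on at least two consecutive sections, with adjacent α1 on at least one.
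4. Look through every plane of each contact and record gephyrin as detected or undetected.
5. Report appositions, receptor-confirmed synapses and the gephyrin-positive fraction for each cell and animal. No fixed correction will do, because that fraction varies with cell and method.

She should expect about 125 appositions per layer 5 soma. Gephyrin may appear at only 40% of confocal appositions, so she must not tune thresholds towards full overlap. Bright dendritic gephyrin at the same depth argues against failed staining.

The evidence is limited and differs between laboratories, so she should examine some negative contacts by array tomography or serial electron microscopy before calling her counts absolute. Fewer receptor-confirmed synapses would support the pruning project. Stable numbers with less gephyrin would point to a scaffold change, and would not show that those synapses are silent.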